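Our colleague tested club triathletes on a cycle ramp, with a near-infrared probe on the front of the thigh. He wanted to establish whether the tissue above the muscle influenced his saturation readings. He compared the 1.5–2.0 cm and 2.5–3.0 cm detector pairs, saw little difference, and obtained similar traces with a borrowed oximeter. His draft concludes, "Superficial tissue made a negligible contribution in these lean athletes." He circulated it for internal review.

Comparing near and far detectors is the customary check, but it cannot reveal an error that they share. Both pairs sample the fat beneath the probe, and because fat desaturates less than working muscle, a few millimetres can damp both responses. The borrowed instrument looked through that same layer. Slope-based processing removes most of the effect of thin absorbers such as pigment, but leaves this mixing in place.

He should bring every athlete back and measure adipose thickness at the recording site. Separately for each pair, he should regress the saturation loss between easy pedalling and exhaustion on thickness, showing the plot, slope and confidence interval. Smaller losses under thicker fat would support dilution, once sex and fitness have been considered. Finding no trend in a small club would leave the question open.

His existing files also give total hemoglobin, HbT. A positive value of 100 × (HbT_far − HbT_near)/HbT_near would point to layering despite the matching saturations.

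For now, his sentence should read, "The choice of separation had little effect, and the contribution of fat is unknown."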